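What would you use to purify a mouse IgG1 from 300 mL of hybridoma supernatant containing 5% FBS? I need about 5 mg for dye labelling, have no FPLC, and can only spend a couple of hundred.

I'd use 1 mL of protein G agarose in a gravity column, which should fit your budget. Check your titre first, since you'll need about 25 µg/mL allowing for losses.

1. Spin and filter the supernatant, and adjust to pH 7.
2. Load at about 1 mL/min, keeping the flow-through.
3. Wash with 20 mL PBS.
4. Elute with 0.1 M glycine, pH 2.7, collecting 1 mL fractions into 100 µL of 1 M Tris, pH 8.5.
5. Pool by A280 (1.4 is 1 mg/mL) and dialyse thoroughly into PBS, since Tris and glycine consume NHS dyes.

Some bovine IgG will copurify, which is usually tolerable for staining. If it matters, regrow in serum-free or ultra-low IgG medium. If you already have protein A, that also works, loaded at pH 9 with 3 M NaCl.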